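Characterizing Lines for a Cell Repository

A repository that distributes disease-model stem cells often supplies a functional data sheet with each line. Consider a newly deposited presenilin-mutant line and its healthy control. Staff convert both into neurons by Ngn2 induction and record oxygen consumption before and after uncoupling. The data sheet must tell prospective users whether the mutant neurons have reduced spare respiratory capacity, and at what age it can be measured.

Routine culture may mislabel such a line as normal, because antioxidant-rich medium can conceal the deficit. The primary test therefore uses 2% B-27 minus antioxidants for both lines from day 5. Maximal divided by basal respiration is determined on days 12 and 20. Neurons co-induced with miR-9/9* and miR-124 may show the loss by day 12, whereas Ngn2 alone may require 20 days, making an earlier negative inconclusive. Because laboratories report mixed outcomes, staff should verify the effect against parallel cultures in complete B-27 and state the medium on the sheet.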